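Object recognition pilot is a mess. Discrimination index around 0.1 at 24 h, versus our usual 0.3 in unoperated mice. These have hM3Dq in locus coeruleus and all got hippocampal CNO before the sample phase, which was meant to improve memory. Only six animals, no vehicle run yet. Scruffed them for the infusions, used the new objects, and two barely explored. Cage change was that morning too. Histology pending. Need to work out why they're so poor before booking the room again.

My best bet is that the mice never learned the objects well, because scruffing, infusion and a cage change all came just before sampling. You can't judge CNO without vehicle, and with six mice, two barely exploring, 0.1 is a noisy estimate.

Score the sample videos first, then consider these in order:

- Stress would show as freezing, wall hugging or grooming. Handle for five days, give three mock infusions, and infuse while they move freely. Avoid cage changes from three days before sampling until after testing.
- The objects are suspect if mice moved normally but ignored them or favored one. Return to your validated set and counterbalance identity and side.
- Surgery may have lowered performance relative to unoperated mice. Check histology for hippocampal damage, placement and expression.
- CNO may have driven too much noradrenaline release, which can also resemble stress, or acted off target. It could also have reduced release, since hM3Dq on terminals can suppress transmission at some synapses, though this may not hold for locus coeruleus axons.

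Before booking a full experiment, run habituated, cannulated mice on vehicle with the old objects. Require 20 seconds of sample exploration within ten minutes, setting exclusions beforehand.

If they stay poor, try no infusion and a one-hour delay to check that they can do the task. If they approach 0.3, compare vehicle and CNO with roughly 10 to 12 per condition, including reporter-only controls, and lower the dose if CNO impairs them. Shorten sampling to about three minutes for that comparison, adjusting the exploration criterion, so there is room to see improvement. If CNO impairs only the hM3Dq mice, check which way hippocampal noradrenaline moves, with a sensor or microdialysis, before blaming excess release.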